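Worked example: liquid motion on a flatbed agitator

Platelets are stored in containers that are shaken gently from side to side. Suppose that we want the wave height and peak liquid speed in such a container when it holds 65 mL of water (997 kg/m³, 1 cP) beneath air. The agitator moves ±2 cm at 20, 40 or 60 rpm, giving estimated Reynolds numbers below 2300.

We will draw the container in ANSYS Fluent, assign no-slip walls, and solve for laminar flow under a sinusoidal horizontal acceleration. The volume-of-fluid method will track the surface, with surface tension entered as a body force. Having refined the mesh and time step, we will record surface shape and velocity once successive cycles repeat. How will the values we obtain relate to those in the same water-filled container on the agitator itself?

Your model and its comparison share the same liquid, fill and geometry, so the differences lie mainly in the flow assumptions, the drive and the wall contact.

A Reynolds number below 2300 is a pipe criterion, so I would check laminarity another way. At 60 rpm, the peak tray speed is about 13 cm/s and the oscillating boundary layer is roughly 0.6 mm thick. The Reynolds number on that thickness is about 70, well below the several hundred needed for transition. A real drive also departs slightly from a sinusoid, but harmonics of a few percent should have similarly small effects unless one coincides with a sloshing resonance. Peak acceleration is only about 0.08 g, so breaking waves are unlikely away from resonance. You can check how close you are from the container length and water depth.

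The real contact line may also stick to the wall, adding damping that your model omits. That error does not cancel, but in a container several centimetres across, gravity and inertia dominate the bulk motion. It should matter mostly at the meniscus, for the tiny waves at 20 rpm, or very near resonance.

With the mesh and time step refined and the cycles repeating, you should get a good approximation to the real wave height and peak speed, with no large systematic bias expected. Compare speeds in the same reference frame and in the water phase only. A side-view video at 60 rpm would be a simple confirmation.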